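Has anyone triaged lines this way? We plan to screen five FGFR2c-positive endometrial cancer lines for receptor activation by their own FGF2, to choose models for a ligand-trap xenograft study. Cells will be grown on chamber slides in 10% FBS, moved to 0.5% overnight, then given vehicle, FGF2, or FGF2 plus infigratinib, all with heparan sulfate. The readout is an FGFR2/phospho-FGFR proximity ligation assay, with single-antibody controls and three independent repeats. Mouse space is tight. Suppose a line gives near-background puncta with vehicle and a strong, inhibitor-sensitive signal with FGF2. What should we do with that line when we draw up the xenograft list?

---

What does that pattern establish? The receptor is present, responds to FGF2 and gives a signal that depends on kinase activity. Failed antibodies cannot explain the quiet vehicle wells, because stimulation works. Nonspecific puncta are also unlikely, given the inhibitor and single-antibody controls.

But does vehicle fairly represent the line's own FGF2 activity? I doubt it. Those cells have had their conditioned medium removed and have spent a night in 0.5% serum. That step is designed to quiet signaling, and it may quiet the very loop you want to find, although findings are mixed and some FGF loops persist without serum. FGF2 has no signal peptide. It leaves cells by unconventional export or injury, and its production and release depend on cell state. A starved monolayer may supply very little, diluted into a large volume. A crowded, stressed tumor can release it and hold it in nearby matrix.

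Would heparan sulfate compensate? It helps available FGF2 engage the receptor, but cannot replace missing ligand. Does the positive control settle the matter? No, because added FGF2 bypasses production and release. It also gives a synchronized burst, whereas chronic stimulation is damped by feedback and receptor turnover. Three repeats would simply reproduce these biases.

So I read this line as responsive to ligand, with its autocrine status unresolved. I think a false negative is a substantial risk, though the line could truly lack a loop.

Keep it on the provisional xenograft list. Before allocating mice, repeat the assay on dense, unstarved cultures in their own conditioned 10% serum medium, without added FGF2. Compare FGF2 knockdown with a nontargeting control, so that serum factors are not mistaken for the cells' own ligand. If basal puncta appear and fall with knockdown, the line is a strong candidate. If they remain absent or ignore knockdown, rank it below lines that pass.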